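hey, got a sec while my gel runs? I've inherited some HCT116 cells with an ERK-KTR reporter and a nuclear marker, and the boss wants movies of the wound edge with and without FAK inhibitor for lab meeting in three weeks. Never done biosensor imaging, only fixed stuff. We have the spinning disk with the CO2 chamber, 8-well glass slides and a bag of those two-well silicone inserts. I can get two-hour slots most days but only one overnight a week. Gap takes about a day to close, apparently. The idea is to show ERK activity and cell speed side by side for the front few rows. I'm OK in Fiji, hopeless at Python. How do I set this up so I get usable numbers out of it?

Use the two-hour slots for your numbers, since speed and ERK activity don't need full closure, and save the overnights for a showpiece movie. Spend week one on a pilot, analysis included, week two on three independent runs, and week three on plots.

Check that the inserts fit your wells, then stick them onto dry, collagen-coated glass. Start with 70 µL per side at about 700,000 cells/mL and grow to confluence. Pull the inserts about four hours before imaging, switch to phenol red-free medium, and add inhibitor or matched DMSO then, so the ERK burst from handling can settle. Run two wells of each on the same slide, and preheat the chamber to limit drift.

Use 20x, one plane, hardware autofocus and both channels every three minutes, at three or four edge positions per well. Keep the laser low, avoid saturation and leave room for the edge to advance. Overnight, use ten-minute intervals and good humidification. In the pilot, add 100 nM trametinib to a spare well. The reporter should move into the nucleus within an hour, confirming that it works and giving you the ERK-off baseline.

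You won't need Python. Subtract background, then track nuclei in TrackMate with the StarDist detector, which gives you positions, speeds and nuclear reporter intensity. The standard readout is cytoplasmic over nuclear intensity, with higher meaning more active ERK. Get the cytoplasm from a ring two or three pixels wide using Make Band in a short macro, or use CellProfiler, which handles rings and tracking through menus. HCT116 have little cytoplasm, so check that the rings miss neighbours and empty gap. If automation stalls, hand-measuring 20 cells per condition at a few time points will do for lab meeting.

Pick the front three rows in the first frame, then plot each cell's mean ratio and speed side by side, overlaying run averages as your replicates. Fix the slide afterwards and stain for FAK pY397 to show that the drug worked. The reporter can't tell you that, because a FAK inhibitor can raise ERK activity even as cells slow, while in other lines ERK falls or holds steady. To see which way yours go, add drug and DMSO on the stage in one overnight run, once the cells have settled, and compare ratios at one hour and at the end.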